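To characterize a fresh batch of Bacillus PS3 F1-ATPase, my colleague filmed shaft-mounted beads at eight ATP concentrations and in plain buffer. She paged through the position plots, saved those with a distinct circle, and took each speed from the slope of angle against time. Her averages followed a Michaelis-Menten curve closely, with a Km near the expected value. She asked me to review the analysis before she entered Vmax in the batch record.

I would hold off on recording that value. Many working motors produce blobs, and distinct circles can be disproportionately slow. Vmax could be low by something like a fifth despite a convincing curve and an ordinary Km. Feeding the blobs to her angle script would also read low, because noise that crosses the center erases turns.

She should return to all the tracks and remove bead pairs and tracking jumps. For each remaining bead, she should compute the two-sided power spectrum of x + iy, calling the motor's direction F and the opposite direction R. The score is sum(F − R)/sum(F + R), summed up to half the frame rate from the lower of 10 Hz and 5% of the typical speed.

Reasonable starting requirements are 0.15 overall, 0.2 while spinning, and a fitted Gaussian covering at least 80% of the area of F − R. Almost no plain-buffer beads should pass. The Gaussian centers, taken from the spinning stretches, are the speeds to average and refit.

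Evidence for the size of this bias is limited, so she should compare her circles' spectral speeds with those of the newly admitted rotors.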